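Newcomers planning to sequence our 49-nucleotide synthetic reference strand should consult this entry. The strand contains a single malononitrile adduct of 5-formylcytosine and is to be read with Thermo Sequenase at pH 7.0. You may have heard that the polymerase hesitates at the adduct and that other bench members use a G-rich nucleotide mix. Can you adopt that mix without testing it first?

Yes. These are the conditions in which it works.

1. Use 37.5 µM dATP with 150 µM dGTP. Although the adduct is known for reading as T, both A and G go in opposite it, and A causes the hesitation. Favouring G improves read-through.
2. Keep dCTP and dTTP at 75 µM each, and stay at pH 7.0, since G competes less well at higher pH.
3. Expect some leftover stall bands, which can resemble real terminations. Go straight to sequencing, with one terminator-free lane to identify them.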